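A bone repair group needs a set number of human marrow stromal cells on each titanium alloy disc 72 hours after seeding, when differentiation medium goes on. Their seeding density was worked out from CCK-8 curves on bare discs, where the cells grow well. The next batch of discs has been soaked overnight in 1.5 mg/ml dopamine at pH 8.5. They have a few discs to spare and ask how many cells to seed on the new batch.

Start with S cells, of which a fraction f attach. With doubling time T, exponential growth gives N = S × f × 2^(t/T). The blank-corrected signal is N times the activity per cell.

Polydopamine alone raises f but lengthens T, leaving activity per cell about the same. The slowing requires contact with the coating, so harmless free polydopamine offers no reassurance. Because f is already high on bare discs, its gain is small and happens once, whereas slower division compounds. Expect coated discs to read higher for roughly 12 hours, then lower over 24–72 hours. Seeding fewer cells because the surface is stickier would therefore deepen the shortfall.

Laboratories disagree about this effect, so measure it on sparsely seeded discs of both kinds. Obtain counts from DNA at 6, 24, 48 and 72 hours, and confirm that signal divided by count matches between surfaces. Estimate f as the 6-hour count divided by S. Over the exponential stretch, calculate T = elapsed time × ln 2 / ln(final count / initial count).

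Then seed S = target / (f × 2^(72/T)), with T in hours, and verify the yield, since any lag or crowding will reduce it.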